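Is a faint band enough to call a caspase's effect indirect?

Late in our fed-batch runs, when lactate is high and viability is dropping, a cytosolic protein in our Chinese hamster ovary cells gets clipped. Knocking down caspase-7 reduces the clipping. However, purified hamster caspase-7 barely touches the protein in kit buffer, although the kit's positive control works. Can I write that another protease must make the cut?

Not yet, because your cells may be more acidic than that buffer, and the positive control cannot vouch for another substrate. Measure their cytosolic pH. Run identical digests at 7.4, 7.0, 6.5 and your measured value, each beside a no-enzyme tube, and compare the fractions cut on one gel.

Caspase-8 illustrates the risk. It looks feeble on gasdermin E in ordinary buffer, yet at 6.5 it cuts caspase-3's site, Asp270, considerably better, apparently replacing caspase-3 in acidified cells. That evidence is narrow, so let your digests decide, and state their pH.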